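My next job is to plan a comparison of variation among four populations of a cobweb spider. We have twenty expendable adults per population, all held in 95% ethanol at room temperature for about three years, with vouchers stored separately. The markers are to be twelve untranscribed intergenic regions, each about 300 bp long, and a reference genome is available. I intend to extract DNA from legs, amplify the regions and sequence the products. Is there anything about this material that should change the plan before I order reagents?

All twelve markers are untranscribed, and that settles which molecule I need.

The specimens would otherwise invite a second thought. Cobweb spiders kept for years in 95% ethanol at room temperature can yield sequenceable RNA, and extracts that pass screening provide a few thousand shared single-copy genes. If I were after coding sequences, going straight to a dozen PCR markers could mean passing all of those up. I would first compare a few spares with a fresh or frozen control, using whole-body TRIzol extraction and amplified cDNA sequencing.

But a region that is never transcribed is absent from RNA, however well the animal is preserved. A transcriptome from a spider collected this morning would miss my markers too. They are in the genomic DNA, so the ordinary procedure applies.

First, I will design primers against the reference genome and check that each pair matches a single location.

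Second, I will remove a leg or two from each spider with clean forceps, let the ethanol evaporate, digest with proteinase K and purify the DNA on a column. Each batch gets an extraction blank, and the bodies go back into labelled tubes.

Third, I will measure DNA concentration and try every primer pair on a few extracts, with a no-template control, looking for one band of the expected size.

Fourth, I will amplify the twelve regions from all eighty animals, pool the products by individual, add indexes and sequence with paired reads long enough to overlap.

Fifth, I will trim adapters and primers, map the reads to the reference, call genotypes and exclude poorly covered sites.

Finally, I will calculate nucleotide diversity within each population and differentiation between them.

Nothing in the storage history calls for a different design. I am ordering the DNA kit and the primers.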